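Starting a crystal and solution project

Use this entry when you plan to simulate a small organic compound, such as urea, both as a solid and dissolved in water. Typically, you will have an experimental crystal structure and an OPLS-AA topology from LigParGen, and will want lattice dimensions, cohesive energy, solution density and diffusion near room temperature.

1. Obtain tabulated parameters as well. A shared name doesn't guarantee a shared model, and LigParGen's urea is effectively its own force field.
2. Keep each set intact, because urea's versions differ in charges, carbon Lennard-Jones parameters and an angle term.
3. Give the experimental crystal about 10 ns of ambient dynamics with each set, scaling axes independently so that distortions can develop.
4. Above all, inspect the packing. Require the experimental arrangement and steady, realistic cell lengths. LigParGen urea can go amorphous despite plausible minimized lengths and cohesive energy. This is known from only one visually checked instance, and its reach to other compounds is unsettled.
5. If both sets fail, examine the setup and try another force field, since either could be responsible.
6. Compare passing models with measured solution density and diffusion, because a crystal test doesn't cover the liquid. LigParGen urea solutions can be roughly 10% too dense at 50% by mass.
7. For urea, choose tabulated OPLS-AA or urea-optimized GAFF-D3. For other compounds, accept a model that passes in both phases, including LigParGen's.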